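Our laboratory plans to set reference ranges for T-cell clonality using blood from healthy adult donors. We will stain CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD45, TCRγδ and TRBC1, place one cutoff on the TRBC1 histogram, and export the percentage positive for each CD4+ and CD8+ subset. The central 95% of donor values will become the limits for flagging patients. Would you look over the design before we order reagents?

Add anti-TRBC2 to the order. TRBC1 staining by itself gives spurious dim subsets even in benign samples, in both CD4+ and CD8+ cells. Think in terms of a quarter of specimens, although the rate on your setup may differ. One cutoff would force those cells into positive or negative counts and build the artefact into your limits. Discarding those donors as clonal would also be wrong, since dimness does not demonstrate a clone.

1. Put anti-TRBC1 (JOVI.1-FITC) and anti-TRBC2-AF647 in one tube with your other nine antibodies.

2. Run a normal control beside the samples. Retitrate if the isoforms do not form well-separated groups.

3. Collect about 100,000 cells per donor, and assess only subsets with 200 or more events.

4. Define each αβ subset using the other markers. Picking out cells by their TRBC intensity and then noting that they stain alike is circular. Record any suspect subset that cannot be gated independently as indeterminate.

5. On a plot of TRBC1 against TRBC2, count each positive group and compute TRBC2 divided by TRBC1. Values below 0.18 or above 5.7 mean that one isoform exceeds 85%, which indicates restriction.

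6. Where surface CD3 or TRBC is weak or absent, exclude γδ and NK cells. Stain a fresh aliquot for the other surface antigens, fix and permeabilise it, and stain both isoforms in the cytoplasm. Record continued absence as TRBC loss.

7. Review restricted subsets by size, phenotype and donor history. Clones of uncertain significance turn up in roughly one in eight samples without T-cell malignancy. They are mostly CD8+ and typically around 5% of lymphocytes, whereas neoplastic clones are typically around 70%.

Tabulate the restricted subsets separately, and calculate each reference interval from the dual-stained polytypic subsets. Then use the same tube and gates for your patients.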